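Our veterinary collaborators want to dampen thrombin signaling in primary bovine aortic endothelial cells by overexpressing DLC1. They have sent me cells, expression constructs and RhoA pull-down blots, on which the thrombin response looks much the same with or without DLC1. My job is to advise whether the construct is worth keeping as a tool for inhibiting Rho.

A pull-down sums active RhoA over the whole cell, so one compartment can fall silent with little change in the band. DLC1 can do this at the endothelial basal membrane. I cannot assume these bovine cells behave that way, but I should look before rejecting the construct.

I need dT-2xrGBD, a fluorescent sensor that binds endogenous Rho-GTP. Since it relocates without brightening, I will isolate the bottom of the cell with total internal reflection fluorescence, keeping focus and angle fixed.

I will plate cells at matched density on fibronectin-coated glass, with low sensor expression plus GFP, GFP-DLC1 or inactive DLC1-R677E. Both controls matter, because the mutant can act as a dominant negative. Recordings will cover 3 minutes of baseline and 12 minutes of thrombin at 10-second intervals. My readout is background-subtracted footprint intensity over its baseline mean, compared at 2 minutes.

A pilot will confirm that controls respond and set my sample size. If only wild-type DLC1 flattens the response across three or more independent experiments, I will recommend keeping it.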